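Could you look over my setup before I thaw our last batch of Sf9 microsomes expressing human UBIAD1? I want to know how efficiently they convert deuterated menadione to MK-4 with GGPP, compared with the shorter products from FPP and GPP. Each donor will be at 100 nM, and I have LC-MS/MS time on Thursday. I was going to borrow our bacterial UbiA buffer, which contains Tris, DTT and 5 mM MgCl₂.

Take the MgCl₂ out of that buffer and test it separately with each donor at 0, 0.1, 1, 10 and 30 mM. In microsomes like yours, added magnesium suppresses MK-4 formation from GGPP but stimulates the FPP and GPP reactions up to 30 mM. The borrowed recipe would understate GGPP use relative to the others.

Make each 1 mL reaction with 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 5 µg protein and 100 nM of each substrate. After three hours at 37 °C, quench with ethanol, add internal standard and extract into hexane. Run mock-infected and DTT-free controls alongside.

For GGPP, work out the cost of each addition as 1 − (rate with added Mg²⁺ / rate without). Expect zero added magnesium to work best. Present the donors both in one buffer and at their separate optima, with the magnesium stated.

Labs do not all see this pattern, so trust your titration. Should you switch to purified enzyme or much more donor, establish both the magnesium response and the pH optimum afresh.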